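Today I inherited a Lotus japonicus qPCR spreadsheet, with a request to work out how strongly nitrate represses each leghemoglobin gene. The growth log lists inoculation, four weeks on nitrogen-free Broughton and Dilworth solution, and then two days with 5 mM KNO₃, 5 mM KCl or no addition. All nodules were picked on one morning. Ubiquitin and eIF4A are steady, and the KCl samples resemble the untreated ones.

I would normally divide control expression by treated expression, which understates repression if the controls were fed nitrate. Even 0.5 mM, harmless to nodulation, can take away around half of a leghemoglobin transcript in two days. These plants grew on nitrogen-free solution, however, and the controls stayed on it, so my baseline is sound.

I will normalize the efficiency-corrected quantities to the geometric mean of ubiquitin and eIF4A, divide untreated by treated for each gene, and report those fold repressions with confidence intervals. No correction or extra group is needed.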